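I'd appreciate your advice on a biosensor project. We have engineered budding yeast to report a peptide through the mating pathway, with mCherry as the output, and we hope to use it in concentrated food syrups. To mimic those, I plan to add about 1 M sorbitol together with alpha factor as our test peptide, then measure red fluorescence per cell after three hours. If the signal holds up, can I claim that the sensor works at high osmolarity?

Red signal alone won't establish that, because cell death can produce a spurious signal in red fluorescent protein assays. In log-phase MATa budding yeast, 1 M sorbitol added with 10 µM alpha factor kills about a third of cells within two hours. Your engineered strain and dose may behave differently, so treat this as a risk to check.

1. Start with 0.75 M KCl and 10 µM alpha factor, added together, which gives about fivefold less death in those cells. Copy it whole, since it differs from the sorbitol recipe in both chemistry and osmotic strength.
2. Stain samples with 0.01% (w/v) methylene blue before treatment, at two hours and at three. Count cells that received both stimuli, because a sorbitol-only control cannot tell you whether they survive the combination.
3. Exclude blue cells from the analysis. Dim cells may be alive and delayed by osmotic stress.
4. Image an unstained version of your strain lacking mCherry after the same treatment. Any new red there is an artifact.

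Repeat these checks in the actual syrup, and base your claim on living cells whose signal exceeds that control.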